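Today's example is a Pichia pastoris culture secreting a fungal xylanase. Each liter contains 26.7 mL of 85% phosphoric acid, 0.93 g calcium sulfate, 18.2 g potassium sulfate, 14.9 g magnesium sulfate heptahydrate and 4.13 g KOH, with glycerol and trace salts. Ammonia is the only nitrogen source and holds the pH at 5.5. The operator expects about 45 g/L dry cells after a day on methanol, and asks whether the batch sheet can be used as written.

When ammonia serves as both base and nitrogen source, ask how much acid it has to neutralize, because that sets the opening reserve. Trouble can arise when basal salts are cut to a fifth. Only about 70 mM ammonium is then present, and proteolysis can destroy the product between daily samples. Such a medium should receive about 5 g/L ammonium chloride at the outset, although the evidence is limited and the starvation mechanism is unproven.

Now look at the acid on this sheet. At 26.7 mL per liter, this is the full-strength recipe, with about 390 mM phosphoric acid and 74 mM KOH. Multiply the acid by 1.1 and subtract the KOH, and you get roughly 350 mM ammonium. That is the nitrogen in about 60 g/L dry cells, before the controller adds anything during growth. Our operator is aiming for 45. The reserve is ample, and extra ammonium chloride would mainly raise the conductivity. So we approve the sheet and run the ordinary process.

First, sterilize the salts and glycerol in the vessel and let them cool. Second, bring the pH to 5.5 with ammonia and add the filter-sterilized trace salts. Third, inoculate and grow until the batch glycerol is gone, which you will see as a sharp rise in dissolved oxygen. Fourth, feed glycerol as needed to reach the planned induction density. Fifth, stop the glycerol and introduce methanol gradually, keeping dissolved oxygen above about 20 percent.

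Sixth, sample on the normal schedule for biomass, xylanase activity and a reducing gel. Any secreted protein can suffer some clipping, and if you see it, consider a shorter induction or lower biomass. Finally, harvest when intact enzyme is most abundant, remove the cells, and dilute or diafilter the supernatant if it is going onto an ion exchanger.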